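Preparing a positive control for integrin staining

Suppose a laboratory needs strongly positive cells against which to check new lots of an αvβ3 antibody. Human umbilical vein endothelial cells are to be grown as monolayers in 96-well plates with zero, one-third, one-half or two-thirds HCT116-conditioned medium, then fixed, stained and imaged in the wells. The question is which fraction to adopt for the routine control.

Choosing the brightest condition causes trouble when the dose is meant for self-assembled vessels on a chip. There, by qualitative observation, one-half or more of this medium produces extreme shapes and unreliable perfusion, even though αvβ3 in plates keeps climbing. These monolayers, however, are fixed in their wells, and nothing has to flow through them. An ordinary titration is therefore appropriate. Image replicate wells at identical settings, subtract the isotype background and divide by cell number. Adopt the fraction that gives the strongest reproducible signal in an intact monolayer, even if that is two-thirds.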